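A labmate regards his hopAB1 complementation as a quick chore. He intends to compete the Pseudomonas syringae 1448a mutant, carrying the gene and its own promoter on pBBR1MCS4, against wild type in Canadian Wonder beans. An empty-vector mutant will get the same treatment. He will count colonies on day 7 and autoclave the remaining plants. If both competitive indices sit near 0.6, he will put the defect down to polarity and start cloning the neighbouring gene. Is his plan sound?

The strains are well chosen, but he is discarding the plants a week too soon. With this mutant, vector and host, rescue emerges later than the defect. It is undetectable on day 4 and no more than partial on day 7, whereas much or all of the lost ground is recovered by day 14. Two similarly low indices at one week are thus compatible with a working plasmid and give him no grounds to diagnose polarity.

He should infiltrate enough extra leaves for three replicates of each mixture at two weeks, well into the population plateau, and run the experiment twice. For every sample, he should divide the recovered mutant-to-wild-type ratio by the ratio plated from the inoculum.

The empty-vector mixture must stay in to the end. A mutant's disadvantage can become undetectable without help, so a complemented index near 1 proves little alone.

I recommend that he shelve the new cloning, add the day 14 harvest, and accept rescue if the complemented strain then scores significantly higher than the control.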